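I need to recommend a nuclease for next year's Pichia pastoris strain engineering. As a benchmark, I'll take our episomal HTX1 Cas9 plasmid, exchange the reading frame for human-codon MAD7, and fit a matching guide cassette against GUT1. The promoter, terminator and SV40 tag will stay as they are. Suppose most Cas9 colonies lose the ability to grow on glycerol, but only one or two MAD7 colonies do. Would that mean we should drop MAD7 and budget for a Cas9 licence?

No, that result would not rule out MAD7. In this yeast and vector, human-codon MAD7 with the SV40 nuclear localization signal (NLS) gives few or no GUT1 mutants, although Cas9 edits well with SV40. The same MAD7 gene does far better with the NLS from the yeast's own Set7 protein.

1. Replace SV40 with a C-terminal Set7 NLS, and use Inscripta's E. coli guide scaffold.
2. Copy exactly a human-codon sequence known to work with Set7, or compare several. Depending on the optimization, expect about a fifth to nine-tenths of colonies to be edited.
3. Transform 100 ng each of the Set7 and SV40 versions in parallel, with one proven GUT1 guide at a TTTN PAM.
4. Score about 40 random colonies each for poor growth on 1% glycerol minimal plates and normal growth on YPD.

Success at GUT1 does not ensure success elsewhere, and Cas9 may still reach more of your genes. Make the licensing decision after running your best MAD7 construct against Cas9 on several real targets.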